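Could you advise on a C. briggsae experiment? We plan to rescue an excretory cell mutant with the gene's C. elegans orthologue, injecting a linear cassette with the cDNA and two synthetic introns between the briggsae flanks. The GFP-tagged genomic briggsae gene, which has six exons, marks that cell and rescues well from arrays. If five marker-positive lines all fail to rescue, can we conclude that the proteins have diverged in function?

Array mosaicism is the obvious objection, but your genomic construct rescues despite it.

I'm more concerned that the swap changes both the protein and the noncoding DNA within the gene. Such DNA can determine which cells express a gene, and a protein that is never made looks just like one that doesn't work. Your cassette drops five native introns, so you might report divergence between interchangeable proteins.

In C. elegans, the glb-12 flanks drive somatic gonad expression only when its native introns are present, probably because they carry enhancers. Synthetic introns don't substitute. For your gene and species this is only a suspicion, so check it.

Tag the orthologue, and make a matching briggsae cDNA cassette as a control. Inject each at 25 ng/µL, with and without short, purified PCR products covering all five introns, at 2–6 ng/µL each. This avoids recloning for glb-12, though it is untested for your gene. Compare at least ten animals from several lines with the genomic reporter, and interpret failed rescue only where the excretory cell visibly contains the protein.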